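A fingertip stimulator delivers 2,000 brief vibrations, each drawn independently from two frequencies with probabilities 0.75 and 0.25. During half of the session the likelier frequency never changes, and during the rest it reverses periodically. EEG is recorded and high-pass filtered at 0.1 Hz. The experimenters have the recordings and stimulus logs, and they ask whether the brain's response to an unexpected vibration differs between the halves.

Treat each trial as an evoked response plus independent noise with standard deviation σ. Gentle filtering leaves drift, which enlarges σ. An average of n trials has variance σ²/n.

The quantity of interest is deviant minus standard in one half, less the same difference in the other. Four variances add, giving a standard error of σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), or 2σ/√n for equal counts. The overall mismatch averages the two differences, so its error is only σ/√n. The context effect is thus a smaller signal with double the error, and a clear overall mismatch cannot vouch for a null interaction.

Labelling determines n. A change after at least k identical stimuli has probability pᵏq + qᵏp, where p and q are the stimulus probabilities. For 1,000 vibrations per half, the conventional k = 5 yields about 60 deviants and an error near 0.26σ. Choosing k = 2 yields about 190 and an error near 0.15σ, while every deviant still breaks a repetition.

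The procedure follows from this.

1. Define deviants in both halves as changes after at least two identical vibrations.
2. Take each run's third vibration as the standard.
3. Verify all four counts in the logs and after artefact rejection.
4. Prespecify two as primary and five as a sensitivity analysis, along with electrodes and latencies suited to touch.
5. Compare effect sizes and intervals. A similar estimate with less precision under five points to low power.
6. Match preceding run lengths across halves to check for repetition effects.

Harder filtering could reduce σ instead, but it risks distorting the waveform. The derivation also assumes that shorter runs preserve most of the effect. Support for that is limited and comes from hearing, so step 5 is the check for touch.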